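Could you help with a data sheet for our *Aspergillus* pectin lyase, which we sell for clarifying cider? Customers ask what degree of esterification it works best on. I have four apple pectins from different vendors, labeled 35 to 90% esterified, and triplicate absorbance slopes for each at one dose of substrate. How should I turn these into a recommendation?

Put all four through size-exclusion chromatography first, and verify their esterification. Vendors' pectins differ in length, and for some lyases length predicts speed better than ester content does. A degraded 90% product could win for that reason alone. Four materials cannot support a regression, even in triplicate, so compare only those with matching profiles, replacing any that differ.

Then run the matched pectins from 0.01 to 2 mg/mL and fit Michaelis–Menten curves. Esterification often affects Km more than Vmax, so the winner can change with dose. Print Vmax/Km and the tested concentrations on your sheet.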